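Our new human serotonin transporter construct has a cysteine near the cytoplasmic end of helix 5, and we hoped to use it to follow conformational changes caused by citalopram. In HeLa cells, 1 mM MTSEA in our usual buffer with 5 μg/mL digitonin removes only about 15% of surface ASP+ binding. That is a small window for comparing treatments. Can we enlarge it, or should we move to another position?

The natural first move is to add more MTSEA and more replicates. Neither shows that the reagent is getting inside. MTSEA is nominally permeant, yet several millimolar can leave cytoplasmic cysteines unmodified when permeabilization is weak. A position capable of abolishing binding can therefore look unpromising.

Vary the digitonin before abandoning this one. Step from zero through 25 μg/mL and higher, testing 1 μM to 5 mM MTSEA for five minutes at each step. Wash, measure fluoxetine-sensitive ASP+ fluorescence at the cell boundary, and give every detergent level its own reagent-free reference. Keep the least digitonin that delivers the greatest inhibition. With detergent alone, APP+ uptake should be almost gone while most membrane binding remains. Treat 25 μg/mL as a landmark only, since support for it is limited to one position and cell line.

If inhibition flattens out at a low level along both axes, another position may serve better. Otherwise, confirm that the parent construct reacts much more slowly, then compare rates with citalopram present only during the MTSEA step.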